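When a supporting ingredient greatly outnumbers the molecules under study, its weak interactions can govern their behaviour. In mass spectrometry, for instance, buffer ions mask the attraction between the oppositely charged ends of a disordered protein. The chain opens up, so its measured size partly reflects the buffer.

**Exercise.**

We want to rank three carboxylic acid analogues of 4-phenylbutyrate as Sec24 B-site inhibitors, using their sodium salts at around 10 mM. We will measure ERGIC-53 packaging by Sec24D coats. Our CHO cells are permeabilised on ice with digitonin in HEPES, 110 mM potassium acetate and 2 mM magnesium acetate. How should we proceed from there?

**Solution.** Carrying the first buffer forward would leave one ion in tenfold excess over the inhibitors, enough for faint binding to matter. Acetate matches the spectrometer's salt, and inhibition matches the measured size. It binds the B-site arginines that recognise carboxylates on export signals and 4-phenylbutyrate, so the analogues would probably look too weak, and useful ones might be missed.

Because the suspected problem is competition rather than charge screening, change the anion instead of lowering the salt. Wash and resuspend the cells in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2, and bud in that buffer. Supply coat proteins in chloride, and use NaCl to equalise sodium in every tube.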